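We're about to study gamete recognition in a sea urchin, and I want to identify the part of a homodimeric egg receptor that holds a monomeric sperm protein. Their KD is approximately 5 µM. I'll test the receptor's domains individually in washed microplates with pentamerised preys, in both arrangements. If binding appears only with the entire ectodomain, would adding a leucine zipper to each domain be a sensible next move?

Try surface plasmon resonance on the negative domains first. In homodimeric receptors, a domain that plates miss both ways can retain roughly full affinity when attached to a chip, so yours deserve that test.

Attach biotinylated domains, entire ectodomain and tag-only reference to separate streptavidin cells at equal molar density. Run just-gel-filtered sperm protein across at 0.5 to 50 µM and fit KD from the background-corrected plateaus. If only the ectodomain responds, increase loading and check folding before adding zippers. If one domain saturates with comparable affinity, map the main site to it.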